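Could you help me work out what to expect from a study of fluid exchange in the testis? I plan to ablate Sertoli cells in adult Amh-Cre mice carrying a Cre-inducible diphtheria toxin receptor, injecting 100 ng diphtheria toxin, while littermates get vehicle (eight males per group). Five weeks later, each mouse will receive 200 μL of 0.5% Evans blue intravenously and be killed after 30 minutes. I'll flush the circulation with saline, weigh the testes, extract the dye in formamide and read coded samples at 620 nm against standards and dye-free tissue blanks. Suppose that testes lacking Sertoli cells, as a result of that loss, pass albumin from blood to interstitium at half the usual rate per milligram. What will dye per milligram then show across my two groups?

Evans blue binds albumin, so once you flush the vessels, the dye remaining in a testis mainly represents albumin that has crossed into the interstitium. Thirty minutes is short enough that accumulation should chiefly follow the rate of entry, with lymphatic drainage playing a smaller part. Both groups receive the same dose, and your blanks correct for tissue absorbance.

Since only one group receives toxin, could it alter vessel permeability throughout the body? It would have to injure cells lacking the introduced receptor, and that injury would have to persist for five weeks. Ordinary mouse cells are at least roughly a thousand times less sensitive than receptor-bearing cells, and 100 ng, about 4 μg/kg, is far below the dose needed to harm them. Amh-Cre directs the receptor to Sertoli cells, leaving the endothelium resistant, and the toxin will have cleared weeks before you inject the dye. A systemic effect is therefore very unlikely to influence the comparison.

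The ablated testes will be much smaller, because germ cells are lost along with their supporting Sertoli cells, so total dye per testis will fall by more than half. However, the rate you specify is already per milligram, which matches your readout.

You should therefore see roughly half as much dye per milligram in the Sertoli-ablated testes as in those of vehicle-treated littermates.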